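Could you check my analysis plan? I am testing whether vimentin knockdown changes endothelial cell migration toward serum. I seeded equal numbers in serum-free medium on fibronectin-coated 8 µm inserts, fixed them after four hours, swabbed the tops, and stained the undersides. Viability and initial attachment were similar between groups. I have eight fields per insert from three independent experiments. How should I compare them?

Use your underside counts as they are. Cells dropping into the lower well after crossing become a concern mainly over a day or more, particularly with serum on top or weakened anchoring. Vimentin knockdown can affect anchoring, but your four-hour run with serum-free medium above leaves little opportunity for that loss.

Count the fields blind, average them for each insert, and then average replicate inserts. Compare knockdown with control within each experiment, using the three experiments as your replicates. Report the ratio of migrated cells on the underside with its confidence interval.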